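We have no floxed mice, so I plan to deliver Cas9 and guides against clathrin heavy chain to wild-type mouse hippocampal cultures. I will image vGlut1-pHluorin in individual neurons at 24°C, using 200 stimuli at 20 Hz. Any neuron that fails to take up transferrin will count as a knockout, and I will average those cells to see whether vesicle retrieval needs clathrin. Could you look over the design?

Replace the yes-or-no classification with a clathrin measurement for each neuron. A cell retaining about a quarter of its somatic clathrin takes up little transferrin yet retrieves vesicles almost normally. With only about a tenth left, retrieval is badly impaired. Pooling those cells could dilute or conceal the defect. The picture is not uniform across laboratories, so use your experiment to test it.

Record on several days after delivery, assay transferrin, then fix and relocate each neuron. Stain for clathrin in its soma and boutons, expressing both relative to controls. Divide each response by its peak, and plot retrieval rate and uptake against residual protein. Make sure you have enough cells near 90% loss.

For any block, try rescue with guide-resistant wild-type heavy chain, check that external acid quenches the persistent signal, and verify that AP2 and dynamin levels hold up. Reserve claims of a direct role until you have acute inactivation data.

If only the most depleted neurons fail and rescue works, conclude dependence and select cells at that depth. If even they retrieve normally, report the measured loss they tolerate.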